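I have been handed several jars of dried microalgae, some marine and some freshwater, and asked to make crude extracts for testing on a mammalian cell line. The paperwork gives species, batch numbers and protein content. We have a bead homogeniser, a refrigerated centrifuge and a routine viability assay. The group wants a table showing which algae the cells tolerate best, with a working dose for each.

My first thought is to grind each powder in medium and dilute. But the jars also contain whatever growth medium dried onto the algae, even the freshwater ones. Once that dissolves in a lysate, I cannot spin or filter it away, and my table might mostly rank residues. Removing them could shift a tolerated dose a little or by orders of magnitude, so I must wash every powder while its cells are still whole.

I'll mix each gently into isotonic culture medium at 10% w/v, pellet at the lowest speed that works and keep the supernatant. Then I'll repeat with fresh medium, keeping that wash too.

After restoring the original volume, I'll bead-homogenise at 4°C and look for breakage under the microscope. Ten minutes at 200 × g should clear beads and coarse debris. Anything harder, or filtering, risks losing lipophilic material. Aliquots will go at −70°C.

I also need unwashed extracts to run alongside. Both sets get tenfold dilutions from 1% to 0.0001%, followed by finer steps near the threshold. My % w/v is 100 × starting grams of powder ÷ millilitres of homogenate ÷ dilution factor. I'll use the entire planned exposure, since longer contact may lower the limit. Half the washed limit will be my working dose, once I have confirmed viability there.

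How will I know the washing did what I intended? Salts are the likely offender, but that is unproven, and algal compounds could contribute. I'll put the saved washes on cells at powder-equivalent doses. Harmful washes and a gentler extract would indicate removable material, and a harmful final wash means another round. I'll also compare protein and pigment in washes and extracts, because leaky algae could yield an extract that is mild simply through depletion.

Finally, I should ask whether the group cares about soluble compounds or the whole product as eaten. If so, I'll test both fractions throughout.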